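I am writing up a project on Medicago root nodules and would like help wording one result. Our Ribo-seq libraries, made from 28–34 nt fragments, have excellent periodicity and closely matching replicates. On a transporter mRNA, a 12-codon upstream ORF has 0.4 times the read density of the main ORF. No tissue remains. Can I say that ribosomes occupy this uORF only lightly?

Your lower size limit of 28 nt matters for an ORF of just 12 codons. It excludes the roughly 21–25 nt footprints attributed to vacant A-sites, which persist even in cycloheximide. They can concentrate near initiation sites, and evidence from a single lab extends this to stop codons and leaders. Your uORF therefore probably lost proportionally more signal than the main ORF. Neither periodicity nor replication would reveal that, or the loss of disomes.

I would write: "The density ratio was 0.4 for 28–34 nt footprints. True relative occupancy is probably higher, although the difference may be small."

Do not borrow a correction factor. Labs disagree on the pattern, and the short class ranges from a minor share, which is typical, to around half. Trimming start and stop peaks would leave any early-codon bias. You can compare the uORF with the transporter's first 12 codons, provided you label this an untested sensitivity check.

Before calling occupancy light, collect 20–38 nt from new nodules, verify that the short reads are periodic, and see whether including them moves the ratio.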